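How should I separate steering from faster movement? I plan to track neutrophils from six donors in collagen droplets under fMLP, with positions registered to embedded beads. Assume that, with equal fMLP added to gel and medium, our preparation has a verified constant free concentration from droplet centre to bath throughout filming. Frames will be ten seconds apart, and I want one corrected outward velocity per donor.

Best answer: Most people would worry about a creeping stage, but registration to the beads removes that.

The other question is whether the natural reference, a droplet dosed on both sides, produces some of the response being measured. A reference that does so takes real signal with it when subtracted. Neutrophils in nominally uniform droplets can edge outward, possibly because collagen adsorbs attractant and leaves a shallow gradient. To hide chemotaxis that way, however, the free concentration must vary with position. Yours is verified constant for the whole recording.

So use the ordinary subtraction. For each donor, film a droplet with fMLP in the medium only and another with equal fMLP in both compartments. Calculate mean outward velocity over the same window, subtract the uniform value from the gradient value, and report a confidence interval across the six donors.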